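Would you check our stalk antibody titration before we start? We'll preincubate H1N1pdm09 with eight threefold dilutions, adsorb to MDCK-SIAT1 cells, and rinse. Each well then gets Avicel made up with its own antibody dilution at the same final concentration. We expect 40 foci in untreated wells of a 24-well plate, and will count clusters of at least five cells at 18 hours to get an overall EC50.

Merging foci are the common concern, but 40 per well is comfortably countable in that format.

A rinse ahead of a long growth period makes me pause, because an inhibitor can't be credited for stages it is absent from. A stalk antibody missing from the overlay can appear about tenfold weaker, probably because infections that get through entry then spread freely.

That requires an antibody-free growth period, and your Avicel restores the full dose straight after the rinse. You have continuous exposure, covering both entry and spread. Go ahead unchanged, calculate 100 × (1 − treated foci / untreated foci), and fit it against log concentration.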